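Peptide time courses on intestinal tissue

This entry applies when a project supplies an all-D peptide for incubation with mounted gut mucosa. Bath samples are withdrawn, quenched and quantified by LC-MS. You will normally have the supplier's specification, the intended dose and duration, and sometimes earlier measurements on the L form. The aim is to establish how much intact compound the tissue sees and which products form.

1. Read the specification for both termini. If either is a free glycine, prepare for extensive loss. Glycine has no handedness, and nearby D-residues do not reliably shield it. Skip the estimate below for capped or cyclic peptides and those with D-residues at both ends, which may last far longer.

2. Assign a provisional half-life of twice the L form's on comparable tissue. Lacking that value, try 80 minutes for a short peptide. This step matters most, since assuming stability can overstate late concentrations severalfold.

3. Predict survival as 2^(−t/half-life), timing from the dose. Repeat with half and double the half-life to allow for uncertainty. An 80-minute estimate gives about 12% at four hours, with margins of 2% and 35%.

4. Prepare standards from roughly 1% of the dose to above the full dose. Confirm sensitivity after quenching, because dilution can make late samples unmeasurable. An L comparator may drop below this range.

5. Acquire signals for N-trimmed, C-trimmed and doubly trimmed products. The major fragment can switch after D-substitution, so following only the familiar one can conceal breakdown.

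6. Check the estimate in a pilot, sampling several times within two predicted half-lives. The factor of two has little data behind it, and other laboratories report mixed outcomes. Tissue condition and the ratio of area to bath volume also affect rates.

7. Fit ln(concentration) against time and compute the half-life as −0.693/slope. Inspect for curvature, because extrapolation assumes first-order decay. Make sure that products grow as the parent declines, since uptake and adsorption also remove peptide.

8. If activity is an endpoint, test the major fragments alongside the parent. Fragments in large excess can inhibit its effect, but their influence at naturally formed levels is uncertain, so include the concentrations you actually find.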